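Can a drug stop working while you are still supplying it? Zebrafish larvae kept in a kinase inhibitor, replaced daily, initially lose the phosphate marks that the enzyme adds. Days later the marks can return, possibly because the larvae make more enzyme, though heart defects remain. Renewed treatment and lasting symptoms thus cannot guarantee a lasting effect on the process of interest.

Exercise.

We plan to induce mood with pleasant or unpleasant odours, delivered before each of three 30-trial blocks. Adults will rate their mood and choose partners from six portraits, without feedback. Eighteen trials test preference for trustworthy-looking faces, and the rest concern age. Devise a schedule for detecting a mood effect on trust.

Solution. Here too a treatment is topped up, and the response might fade regardless. Each odour delivery matches a drug change, partner choice matches the phosphate marks, and ratings might persist like the heart defects. Late trust trials would then pull the estimate towards zero.

Successive film inductions can keep altering reported mood while affecting choices less and less, so that three equal shares may lose a third to a half of the effect. Odours are only under suspicion. Schedule all eighteen trust trials after the first delivery, and spread them out only if a pilot, with items counterbalanced across blocks, shows a stable difference in choices.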